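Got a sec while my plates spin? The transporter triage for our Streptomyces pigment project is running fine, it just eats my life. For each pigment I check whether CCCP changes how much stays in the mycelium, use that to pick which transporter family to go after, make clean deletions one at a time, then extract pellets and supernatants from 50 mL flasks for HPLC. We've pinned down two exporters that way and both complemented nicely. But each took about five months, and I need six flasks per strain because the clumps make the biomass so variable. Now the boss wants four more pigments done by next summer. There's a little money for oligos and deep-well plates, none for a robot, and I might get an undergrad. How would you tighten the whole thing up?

Switch to CRISPRi for triage and run all four pigments in parallel, saving deletion and complementation for the winners. Pick candidates by proximity to each biosynthetic cluster and co-expression. Drop CCCP as the gatekeeper, since it can point you to the wrong family either way. It also drains ATP, so a response doesn't exclude ABC exporters, and it may miss a proton-driven pump, so keep those on the list even when pigment levels don't move.

Use an integrating dCas9 vector, two guides per gene and a non-targeting control, watching for operon effects. Grow 2 to 3 mL in 24-square-well plates with glass beads and standardised spore inocula. Score the fraction of pigment exported, which cancels much of the biomass noise, so three or four wells should do. Use absorbance where spectra allow, and HPLC for hits.

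Pilot with your two known exporters while the undergrad clones guides. If production fails in plates, use small flasks with springs.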